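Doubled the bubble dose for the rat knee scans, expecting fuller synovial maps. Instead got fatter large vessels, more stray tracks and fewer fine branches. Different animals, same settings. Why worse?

Most likely you now have too many bubbles to localize individually. Overlapping echoes get misplaced, which fattens large vessels, and the tracker links the wrong neighbors, which creates strays. Faint bubbles in fine branches are masked or rejected, especially if your code keeps only the brightest detections or thresholds relative to the frame maximum.

You can test this with the data you have. If you gave a bolus, reconstruct equal-length windows from the peak and late washout. Thinner vessels and fewer strays in the late window point to crowding, and those frames may rescue the scans. A shorter linking distance can remove more strays, though it also drops fast tracks. If frames hit a detection cap, rerun without it and see whether coherent branches return. That also admits false detections, so suppress clutter and noise before localizing for measurement.

If both windows look equally blurred, check the tissue movie for leg movement and register the frames. If vessels are sharp but fine branches remain absent, suspect differences between animals, particularly limb temperature, anesthetic depth, knee angle or probe pressure.

Next time, return to the original dose and record two to three times longer, using a slow infusion or repeated small boluses. Fine vessels see bubbles rarely, so extra time fills them without crowding the large ones. Try half, original and double doses in one knee, allowing clearance between them, and choose the highest that still gives separate spots. Keep the limb warm and leave a visible gel gap, since synovial vessels compress easily.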